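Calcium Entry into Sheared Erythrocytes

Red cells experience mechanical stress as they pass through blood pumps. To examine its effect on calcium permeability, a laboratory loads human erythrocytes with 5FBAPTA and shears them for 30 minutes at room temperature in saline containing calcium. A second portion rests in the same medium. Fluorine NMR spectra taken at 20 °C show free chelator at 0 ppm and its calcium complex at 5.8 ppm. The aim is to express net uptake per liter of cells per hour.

These two resonances do not account for all the captured calcium. Roughly a third resides in another species, apparently the calcium complex attached to a protein such as hemoglobin, whose signal merges with the baseline at 20 °C. A two-peak calculation therefore understates uptake. The remedy is to examine a washed lysate at 37 °C and count the additional resonance as calcium-bound.

1. Render the hemoglobin diamagnetic with carbon monoxide, then load about 4 mmol of chelator ester per liter of cells for 100 minutes at 37 °C.
2. Reserve a starting sample. Incubate the sheared and resting portions at room temperature as planned.
3. Wash every sample in calcium-free saline. This removes leaked chelator, which interferes near 5.5 ppm, and external calcium, which would bind chelator once the membranes broke.
4. Freeze and thaw the cells. Lysis makes the broad resonance clearer and can double the signal-to-noise ratio.
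5. Acquire fully relaxed spectra at 37 °C. Fit the areas at 0 ppm (F), 5.8 ppm (B) and about 7.3 ppm (P), taking care that baseline correction does not erase P.
6. Add a known amount of the chelator's potassium salt, and use the gain in signal to determine C, the original total chelator per liter of cells.
7. Calculate f = (B + P)/(F + B + P). Chelated calcium equals f × C. Subtract the starting value, divide by 0.5 hour, and compare sheared with resting cells.

The protein assignment is indirect and the one-third share is uncertain, so P must be measured in each sample. Confirm that the three areas account for the chelator loaded and that P rises when an ionophore admits calcium. Recording one lysate at both temperatures reveals the loss on cooling.

The resulting flux excludes calcium pumped back out. Free cytosolic calcium is estimated separately, in intact cells, as Kd × B/F.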